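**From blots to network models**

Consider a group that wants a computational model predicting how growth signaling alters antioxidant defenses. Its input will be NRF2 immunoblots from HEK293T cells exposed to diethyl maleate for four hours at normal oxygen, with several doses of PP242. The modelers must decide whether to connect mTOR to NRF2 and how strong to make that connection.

A connection fitted to one compound inherits everything that compound does. In normoxic HEK293T cells, drug-induced NRF2 accumulation is prevented by PP242 but persists under Torin1, rapamycin, or deprivation of serum and amino acids. A model trained on PP242 could thus fit well and mispredict the other three. The favored explanation is an action outside mTOR, although more thorough inhibition of mTORC1 remains a candidate.

Since the pattern is not consistent between laboratories, measure it in the cells being modeled. Apply all four treatments and vehicle in independent repeats, defining induction as normalized NRF2 with activator minus that without. Record phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473, which verify inhibition but cannot establish causation.

The most informative comparison is with Torin1, another active-site inhibitor. Raise its dose until every marker is suppressed at least as much as by PP242, and extend the series severalfold beyond visible signal.

Draw the mTOR connection when both inhibitors and genetic loss of signaling block induction. If only PP242 does, enter it as a compound-specific term.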